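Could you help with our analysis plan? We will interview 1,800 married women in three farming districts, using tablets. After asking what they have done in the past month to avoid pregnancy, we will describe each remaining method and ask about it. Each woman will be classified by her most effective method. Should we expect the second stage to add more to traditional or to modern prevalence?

Your first stage relies on what people think to mention. Even important things can go unsaid, perhaps because they have faded into the background or feel private early in an interview. An old implant or a discreet injection could be such an omission, so expecting mainly withdrawal would underrate the missing modern users. Your coding matters too: a pill user who adds withdrawal stays modern.

I would expect the larger gain in modern use. Naming methods can add several points, and in some places doubles reported implants and injectables, while traditional prevalence under your rule rises only a point or two. Other groups' results are mixed, so pilot this in each district. Prompt everyone, and store the two stages separately. Then report a second tally counting every method used, under which traditional gains may match or overtake modern ones.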